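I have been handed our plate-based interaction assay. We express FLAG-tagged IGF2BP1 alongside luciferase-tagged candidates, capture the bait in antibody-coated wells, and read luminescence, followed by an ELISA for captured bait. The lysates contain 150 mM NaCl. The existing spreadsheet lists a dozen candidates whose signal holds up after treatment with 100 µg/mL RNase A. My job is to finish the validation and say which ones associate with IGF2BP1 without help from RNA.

The luminometer only tells me what stayed in the well. It cannot tell me whether the enzyme ever reached the RNA. IGF2BP1 sits in mRNA-protein particles, and if those are tightly packed at 150 mM, a bridging transcript could survive and give me the same light as a protein contact. I need to loosen the particles while the RNase is working.

First, I will make pre-cleared lysates in 20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors. Each candidate gets six aliquots of equal final volume, two each at 150, 450 and 600 mM NaCl. One of each pair receives RNase A at 100 µg/mL, and the other receives buffer. Without those buffer aliquots, I could mistake salt stripping for RNA dependence.

Next, I will try half an hour at 25 °C. That is only a starting guess, and salt affects the enzyme too, so I will extract RNA from parallel aliquots and adjust according to what survives.

Then I will capture the bait, wash every well identically, and take both readings in their usual buffers. After subtracting background, I will divide luminescence by the bait ELISA signal. Retention is that number for the digested well divided by the number for its undigested neighbor at equal salt. I want about four separate transfections.

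For each candidate, I will trust most the saltiest pair whose control still shows binding. If retention starts near one and sinks as salt rises, I will call it a shielded RNA bridge. If it stays near one, I will write "likely protein-mediated," which stops short of direct contact. If the control itself goes dark, I will try something like 300 mM and accept that I may get no answer.

The evidence for shielding is narrow, and packing is an inferred explanation, so I cannot predict how many calls will change.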